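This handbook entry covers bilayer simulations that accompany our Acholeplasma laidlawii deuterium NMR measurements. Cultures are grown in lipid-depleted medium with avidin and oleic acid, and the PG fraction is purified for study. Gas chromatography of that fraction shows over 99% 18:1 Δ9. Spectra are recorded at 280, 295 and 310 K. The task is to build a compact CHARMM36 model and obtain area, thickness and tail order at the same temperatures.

1. Read the chain analysis first. Keeping only dominant species can over-order a bilayer when it raises saturation or removes a variety of chain lengths and kink positions. This fraction has essentially one chain type, so neither change occurs.
2. Build the bilayer from DOPG. It is the dominant native species and describes practically the whole sample. Leave its double bonds where they are, since there is no lost disorder to replace.
3. Match the sample's hydration, counterions and salt, because these affect the packing of charged headgroups.
4. Equilibrate at each temperature until area stops drifting, then collect independent runs. Allow longer at 280 K, where lipids relax more slowly.
5. Calculate area, thickness and deuterium order parameters, and compare the last with the spectra. If they disagree, examine sampling, sample conditions and the force field.
6. Reassess if a later batch contains a broad mix of chains. Preserving saturation and choosing more central kinks may then help, although support is mixed and you should verify the reduced model against a complete one.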